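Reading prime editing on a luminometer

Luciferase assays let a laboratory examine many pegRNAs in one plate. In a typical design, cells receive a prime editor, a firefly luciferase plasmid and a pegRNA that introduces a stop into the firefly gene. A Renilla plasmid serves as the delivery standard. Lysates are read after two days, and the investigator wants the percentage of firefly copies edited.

The customary calculation equates editing with the fall in the firefly-to-Renilla ratio against a non-targeting guide, and it tends to run high. A targeted nickase can depress reporter protein without editing, a background that non-targeting wells never experience. Neither Renilla normalization nor steady firefly mRNA rules it out. Its size must be measured for each reporter and cell type.

Prepare three matched sets of wells: editor with non-targeting guide (N), editor with pegRNA (P), and Cas9 H840A nickase without reverse transcriptase, given that pegRNA and any second nicking guide (K). Collect lysate and DNA at about 48 hours. Using the normalized ratios, 1 − K/N gives background and 1 − P/K approximates the loss associated with editing. The latter is unvalidated and presumes multiplicative effects, equal background from both enzymes, and no light from edited copies.

Efficiency itself comes from deep amplicon sequencing, as the share of aligned reads bearing precisely the intended change, with indels listed apart. Compare the two estimates across replicates, and prefer sequencing when they conflict.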